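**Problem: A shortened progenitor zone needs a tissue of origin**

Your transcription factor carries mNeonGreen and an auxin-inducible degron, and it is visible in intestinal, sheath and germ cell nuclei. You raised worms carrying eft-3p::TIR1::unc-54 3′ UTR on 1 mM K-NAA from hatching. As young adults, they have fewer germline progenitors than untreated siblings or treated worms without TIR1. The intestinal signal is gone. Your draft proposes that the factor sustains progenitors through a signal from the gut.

**Hold the claim until you have measured the factor in the progenitors.** Prolonged auxin treatment with this driver can remove much of a germline protein, despite its somatic design. The progenitors may simply have lost their own supply, and neither control would reveal that through cell counts. This behavior is documented for one target, with mixed results from other labs, so test it in your strain.

**Remedy**

1. Cross in a red germline marker and repeat the same treatment from hatching to young adulthood. Use the marker to select the middle plane of the gonad, then average mNeonGreen over about three distal regions. Do this for every driver below.
2. Image untagged worms carrying the driver and marker to get background, B. Image tagged worms lacking TIR1 to get the reference, R. For a test signal T, the fraction left is (T − B)/(R − B).
3. Include plates without K-NAA for each driver, since eft-3p and sun-1p lines can be partly depleted before treatment.
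4. Count progenitors after germline-only depletion with sun-1p::TIR1. A reduction indicates a role within germ cells. Normal counts show that germline loss is insufficient only if the factor falls at least as far as it does with eft-3p.
5. Count progenitors with ges-1p::TIR1 for the intestine and lim-7p::TIR1 for the sheath, confirming that each leaves the germline signal intact.
6. Compare germline-restricted RNAi with whole-animal RNAi as an independent test.

**What to write:** If ges-1p depletion reduces progenitors while their own factor is preserved, you have evidence of non-autonomous control, especially if verified sun-1p depletion does nothing. Check other somatic cells for loss before crediting the gut alone. The factor's presence in germ cell nuclei does not establish a function there either. Until these results are available, write that depletion reduces progenitor number and that the responsible tissue is undetermined.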